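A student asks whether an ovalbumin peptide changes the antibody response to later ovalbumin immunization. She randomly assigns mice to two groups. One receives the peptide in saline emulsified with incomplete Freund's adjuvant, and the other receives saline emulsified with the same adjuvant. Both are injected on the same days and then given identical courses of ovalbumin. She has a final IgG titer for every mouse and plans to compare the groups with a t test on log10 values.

Question 1: When can a two-group priming comparison give a false impression of benefit, and does that apply here?

Answer: It can mislead when the comparison animals receive an unrelated peptide, which may itself reduce the later antibody response. How often that occurs is uncertain, and detecting it requires an adjuvant-only group. Her comparison mice were primed with just saline and adjuvant, so there is no control peptide to cause the problem.

Question 2: How should she analyze the titers?

Answer: She should proceed as planned. She runs Welch's t test on the log10 titers and calculates the peptide mean minus the comparison mean, with its 95% confidence interval. Raising 10 to the difference and to each limit gives the ratio of geometric mean titers and its interval.

Question 3: What may she conclude?

Answer: An interval wholly above one shows that adding the peptide raised the titer, and one wholly below shows that it lowered it. An interval spanning one leaves the direction unsettled. She needs no additional group to answer her question.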